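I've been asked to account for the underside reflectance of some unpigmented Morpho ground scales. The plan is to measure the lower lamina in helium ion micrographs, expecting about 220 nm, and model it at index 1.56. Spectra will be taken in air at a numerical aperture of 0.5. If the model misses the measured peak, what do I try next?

Most people would worry about absorption distorting the curve, but these scales have no pigment to absorb. What concerns me more is that I'm going from geometry to an absolute wavelength with nothing but an ideal formula between them. A simplified description can preserve a pattern while displacing all of it, and then good measurements get the blame.

My calculation gives about 458 nm, or 446 nm after averaging over the illumination cone. I could well measure 485–525 nm, and waste a week cutting fresh sections.

The formula wouldn't tell me so, but lamina peaks and troughs can turn up 40–80 nm redward of prediction, equivalent to 20–25 nm more thickness. A 5° tilt hides only about 1 nm, and subtracting a metal coat would enlarge the discrepancy. The cause remains unknown, and reports from other labs are mixed, so I need evidence from our own bench.

Morpho's multilayer ridges can also reflect through an unpigmented scale, so my next move will be to strip them away and collect matched sections and spectra from bare laminae of several thicknesses. If the shapes agree and the displacement is steady, I'll keep 1.56, fit a wavelength offset, and verify it on scales excluded from the fit.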